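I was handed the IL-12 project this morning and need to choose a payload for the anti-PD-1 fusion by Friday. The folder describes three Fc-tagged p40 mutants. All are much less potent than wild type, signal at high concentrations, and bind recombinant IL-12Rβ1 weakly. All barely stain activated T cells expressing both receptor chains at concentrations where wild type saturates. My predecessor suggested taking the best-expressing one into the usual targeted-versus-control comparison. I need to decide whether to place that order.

What would make this a bad choice? Low potency and weak affinity for one chain can mislead when a mutant still sticks to cells through the rest of its receptor. That can happen with p35 mutants, presumably because p40 keeps holding IL-12Rβ1. The antibody then supplies an attachment that the cytokine already had, and little activity comes back.

The T cell staining rules that concern out here. These cells carry the complete receptor, wild type binds them, and the mutants hardly do. Signaling at high concentrations tells me that each can still trigger the receptor. An antibody has something useful to replace, so expression is a sensible tiebreaker, and I see no reason to reopen selection.

I will order the suggested mutant on anti-PD-1 and on our matched irrelevant antibody. As usual, I will run full curves on reporters with and without PD-1 and report the control EC50 divided by the targeted EC50. That will tell me how large the gain is. The order can go in today.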